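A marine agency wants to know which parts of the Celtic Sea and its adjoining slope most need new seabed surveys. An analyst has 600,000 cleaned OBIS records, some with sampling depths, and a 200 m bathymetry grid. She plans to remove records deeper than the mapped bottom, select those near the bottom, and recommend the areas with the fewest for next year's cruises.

**1. What would a quick ranking get wrong?**

It could send ships to ground that is already well sampled. Bottom samples sit at the cutoff, where small errors can reject them. About half the records with depths may disappear, largely on the shelf, leaving perhaps one survivor in twenty labelled benthic.

**2. How should she screen the records?**

She should first exclude records reporting over 500 m from the shallow side of the 500 m contour, probably well under 1%. As a separately reported check, she should calculate d = sampling depth − seafloor depth, both positive downward. With a tolerance t based on reported depth accuracy, d < −t is planktonic, |d| ≤ t is benthic, and d > t is flagged and held aside. Records without depths still count toward overall coverage.

**3. When can she trust a gap?**

Losses differ between compilations, so she should measure hers on a random sample, vary t, and map the flags. A gap full of flagged bottom-dwelling species may have been created by the filter.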